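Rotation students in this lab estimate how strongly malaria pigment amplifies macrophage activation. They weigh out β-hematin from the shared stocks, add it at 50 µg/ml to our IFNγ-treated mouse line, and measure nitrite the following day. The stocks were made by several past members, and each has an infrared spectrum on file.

1. Confirm uniform 0.8–1.0 µm crystals by electron microscopy and sharp peaks by powder diffraction. Infrared misses aggregated nanocrystals, which boost nitrite about threefold where the same mass of parasite-sized crystals gives twofold.
2. Replace failing stocks using stirred dissolution, slow stirred acidification and unstirred annealing at 70°C, because loose control favors nanocrystals.
3. Compare a passing stock with natural pigment at equal heme doses before claiming bias in either direction. Limited evidence suggests that natural pigment can stimulate more than acid-precipitated material of unknown size.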